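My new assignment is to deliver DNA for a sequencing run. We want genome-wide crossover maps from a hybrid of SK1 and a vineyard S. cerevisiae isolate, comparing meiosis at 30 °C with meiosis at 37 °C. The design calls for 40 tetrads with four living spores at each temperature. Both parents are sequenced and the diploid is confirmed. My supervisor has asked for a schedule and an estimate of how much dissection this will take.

The standard schedule would begin with sporulation in liquid acetate, which at 37 °C may leave me almost nothing to dissect. Solid medium can support sporulation at temperatures where flasks nearly fail, so I will build both arms around plates.

I will grow three colonies overnight at 30 °C in 5 mL YPD each, take up each pellet in 450 µL sterile water, and spread 150 µL portions on 2% agar with 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. I am allowing ten days, since I could not justify an earlier harvest without a time course.

SK1 hybrids often sporulate this way, but ours might not. A pilot in both formats, judged by four-spored asci, therefore comes before booking the sequencer. From that pilot I will dissect about 24 tetrads per temperature. The workload is 40 divided by the fraction giving four colonies, so if half do, I need about 80 dissections for that arm. I will promise a delivery date once I have those fractions.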